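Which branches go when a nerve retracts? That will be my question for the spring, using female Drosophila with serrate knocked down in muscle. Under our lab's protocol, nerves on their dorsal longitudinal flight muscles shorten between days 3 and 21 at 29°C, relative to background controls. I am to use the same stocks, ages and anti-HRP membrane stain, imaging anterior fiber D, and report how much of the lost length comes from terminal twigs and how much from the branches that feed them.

I should trace the anti-HRP signal as usual and split the length by branch type.

Tracing misleads when preserved length is taken to mean healthy synapses. In females of several flight-impaired mutant lines, these nerves stay as long or grow longer with age while the fraction of terminal swellings bearing synaptic markers falls. But my line already shortens under the very protocol I will use, and the shortening is what I have been asked to describe. Marker scores would not change where the length is lost.

Here is the work.

1. I will raise knockdown and background females together and collect both on days 3 and 21 at 29°C. The controls matter because normal nerves can change length with age too.
2. I will dissect, fix and stain all groups with anti-HRP in the same way, taking care that fine branches are not torn off.
3. I will image anterior fiber D from its surface in 30 confocal slices, 1.0 µm apart, at 63× with 2.5× zoom, with one set of acquisition settings.
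4. I will have the files coded and write down my definitions before opening them. A twig runs from a free tip back to the nearest branch point, and every other segment is a feeder. Segments cut by the image edge go in a separate tally.
5. I will trace each stack and record twig length, feeder length and tip number per fly. Tip number helps because losing a twig can turn a former feeder into part of a twig.
6. For each branch class, I will subtract the day 3 mean from the day 21 mean, and then subtract the corresponding control change. Flies will be the replicates for the confidence intervals.

The report will state how retraction is divided between the branch classes. I will set up the crosses and order only the anti-HRP reagents.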